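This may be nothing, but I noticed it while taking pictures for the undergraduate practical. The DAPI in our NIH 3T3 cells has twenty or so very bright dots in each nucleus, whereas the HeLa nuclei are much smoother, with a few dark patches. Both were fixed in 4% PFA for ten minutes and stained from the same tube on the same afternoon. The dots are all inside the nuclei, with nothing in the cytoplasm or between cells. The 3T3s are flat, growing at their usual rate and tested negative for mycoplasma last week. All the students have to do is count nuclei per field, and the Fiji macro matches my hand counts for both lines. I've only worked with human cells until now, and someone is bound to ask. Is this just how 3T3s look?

Yes, that's how 3T3s look, along with most other mouse cells. The dots are chromocenters, where the heterochromatin around the centromeres of several chromosomes clusters together. In mice, these regions contain long stretches of tightly packed, AT-rich major satellite DNA, and DAPI prefers AT-rich DNA, so they shine. Twenty or so per nucleus is typical.

Human cells don't form such prominent clusters, so HeLa nuclei look smoother. Their dark patches are nucleoli, which are full of RNA and protein but hold relatively little DNA.

Since your macro matches your hand counts, the practical can go ahead as it is. Just have the students use your exposure and magnification, because an underexposed image can make the threshold pick out individual dots instead of whole nuclei.

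When someone asks, you can say, "Mouse cells bundle their repetitive DNA into clumps that this dye binds especially well." It also makes a good bonus question: show an unlabeled image and ask which species it came from.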